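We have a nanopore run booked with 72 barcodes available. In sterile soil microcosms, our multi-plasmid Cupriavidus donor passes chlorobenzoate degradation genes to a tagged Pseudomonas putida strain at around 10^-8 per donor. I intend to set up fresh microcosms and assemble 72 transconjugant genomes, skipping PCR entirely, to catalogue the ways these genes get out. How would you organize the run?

Allocate 24 barcodes to each of three distinct, counterselectable recipients, mated in parallel replicate microcosms with shared donor cultures. When transfer is this infrequent, the recipient can decide which fusions or transpositions are recovered, and sequencing cannot reveal products you never isolated. Not every lab sees this, so test it by cataloguing each recipient separately.

Move each plasmid type by transformation into a single plasmid-free host, then measure transfer to its original recipient and a common one. A leap in frequency suggests that forming the plasmid was the rare step, after which it conjugates readily.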